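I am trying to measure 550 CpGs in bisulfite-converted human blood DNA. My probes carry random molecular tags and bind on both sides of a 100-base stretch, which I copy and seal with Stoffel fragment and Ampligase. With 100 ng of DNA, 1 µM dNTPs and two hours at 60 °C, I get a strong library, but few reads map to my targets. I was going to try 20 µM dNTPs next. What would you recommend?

The usual remedy is to raise dNTPs toward or beyond the polymerase's Km, but faster synthesis need not produce more correct circles. Empty and chimeric products compete with them, and extra nucleotide can lower the insert fraction.

Go down to 50 nM instead, and fill for 16 hours at 50 °C. Even 5 nM in 25 µL supplies dozens of times what your targets could consume. Keep your DNA input, use 25 pM of each probe, and denature before hybridizing for one hour at 54 °C and another at 50 °C. Add the fill mix preheated.

Other groups have had mixed results, and some succeed with more dNTP, so confirm this yourself. Try the entire panel at 5, 50 and 500 nM at both 50 and 53 °C. Sort sequenced reads into inserts, empties with under five bases between arms, and unrelated products, and flag arms from different probes. From the insert-rich conditions, select whichever covers the most targets.

Deduplicate by tag and validate methylation independently. Budget for only around half your targets reaching 20 reads.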